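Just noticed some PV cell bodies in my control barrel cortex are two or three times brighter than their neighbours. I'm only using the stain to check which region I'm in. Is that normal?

Yes, that's normal. PV levels vary a lot between interneurons, and a two- or threefold difference between neighbouring cell bodies is unremarkable in healthy barrel cortex. Expression differs with cell subtype and activity, and cells near the section surface also tend to look brighter because antibody reaches them more easily.

It doesn't affect using the stain to find your region, so there's nothing to change. Go by the overall pattern at low magnification, looking for the dense band of PV neuropil in layer 4, which often breaks into barrel-shaped patches. Let the brightest somata saturate if that makes the neuropil easier to see. If a border is unclear and you have DAPI on the section, the cell-dense barrel walls make a handy cross-check against the atlas.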